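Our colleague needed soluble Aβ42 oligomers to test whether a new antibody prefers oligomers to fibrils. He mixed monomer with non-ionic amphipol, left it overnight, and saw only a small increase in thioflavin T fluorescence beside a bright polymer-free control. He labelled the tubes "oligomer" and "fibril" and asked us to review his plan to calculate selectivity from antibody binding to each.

The selectivity ratio could end up comparing fibrils with fibrils. When this polymer is added to monomer, extensive fibril growth can produce very little fluorescence, perhaps because attached polymer blocks the dye. Support for this comes from limited conditions, so he should inspect his own tubes before using any antibody.

He should prepare negative-stain electron microscopy grids from both at the same time, add a grid of polymer alone, and survey several fields on each. Abundant fibrils would disqualify the "oligomer" tube. Small spheres would not validate it, because empty amphipol and trapped oligomers can both appear about 5 nm wide.

The better preparation reverses his order of assembly. He should form oligomers in dodecyl phosphocholine, add amphipol at an eightfold mass excess over peptide, and remove the detergent with adsorbent beads. This route can keep fibrils away, but its fluorescence will look much like that of his present batch, so it also needs imaging. Once size exclusion chromatography and limited proteolysis confirm the species, he can measure selectivity.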